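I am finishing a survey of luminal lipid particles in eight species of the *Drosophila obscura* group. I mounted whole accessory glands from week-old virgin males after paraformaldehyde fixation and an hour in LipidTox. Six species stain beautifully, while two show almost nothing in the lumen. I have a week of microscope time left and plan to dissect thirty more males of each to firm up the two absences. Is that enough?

Spend the week on opened glands. The fixed wall may keep dye out in those two species, and thirty more males would reproduce the same false negative. Treat both as unknown meanwhile.

Nick the epithelium, repeat your stain, and look near the nick, making sure the contents have stayed. Include a nicked positive species as a handling control. Add differential interference contrast imaging, and stain other opened glands with LysoTracker Deep Red at 1:100 for an hour. LipidTox-positive particles establish presence. Absence requires all three checks to be negative, and disagreement leaves the species unknown.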